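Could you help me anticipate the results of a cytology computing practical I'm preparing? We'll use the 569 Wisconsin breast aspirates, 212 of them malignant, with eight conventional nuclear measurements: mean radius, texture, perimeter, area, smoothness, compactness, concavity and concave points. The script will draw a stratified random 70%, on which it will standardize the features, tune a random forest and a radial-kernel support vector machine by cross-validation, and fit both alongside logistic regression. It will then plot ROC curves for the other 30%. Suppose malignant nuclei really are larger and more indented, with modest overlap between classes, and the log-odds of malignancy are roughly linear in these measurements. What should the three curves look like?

The split leaves about 398 aspirates for training and 171 for testing, of which roughly 64 are malignant. If the log-odds are approximately linear, logistic regression already has the right form. A tuned radial kernel can reproduce a nearly linear boundary, and a forest can approximate it in steps, but neither has much additional structure to discover.

One concern is that fitting and tuning could capture noise and exaggerate accuracy. The forest may indeed classify its training samples almost perfectly. For that optimism to reach the plotted curves, however, information from the test samples would have to enter the fitting. Here scaling, tuning and fitting all use the training portion, so any overfitting would lower test performance. The test features simply need to be transformed with the training means and standard deviations.

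Radius, perimeter and area are also nearly redundant, which can give the logistic coefficients large errors and surprising signs. This would harm prediction if those measurements were related differently in the test set, but a random split preserves their geometry, and their combined contribution stays stable.

All three curves should therefore rise steeply along the left edge, bend near the upper left corner and run along the top, overlapping and occasionally crossing. As a rough estimate, the areas under them will be 0.97 to 0.99, with sensitivity around 90% at a false-positive rate of 5 to 10%. Plotted from probabilities or decision scores, they will look like staircases, with each malignant case adding about 1.6 percentage points of height. Logistic regression and the support vector machine should be nearly indistinguishable, with the forest level or slightly behind, and a different random seed could easily change their order.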